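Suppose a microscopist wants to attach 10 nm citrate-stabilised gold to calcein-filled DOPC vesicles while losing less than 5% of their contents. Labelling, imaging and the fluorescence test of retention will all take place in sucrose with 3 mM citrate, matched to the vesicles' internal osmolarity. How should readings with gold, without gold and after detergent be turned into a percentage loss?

Calcein brightens as it escapes, so the signal sums background, release by the medium, release by gold and any release requiring both. The blank, B, contains only the first two terms. With NaCl present, the joint term dominates for these particles and vesicles, and subtraction cannot isolate gold's own effect.

Here, testing and use share an osmotically matched medium without NaCl, so that salt contribution is absent. Gold adds F − B to the signal, and complete lysis adds M − B. Calculate loss as 100 × (F − B)/(M − B), and accept the labelling below 5%.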